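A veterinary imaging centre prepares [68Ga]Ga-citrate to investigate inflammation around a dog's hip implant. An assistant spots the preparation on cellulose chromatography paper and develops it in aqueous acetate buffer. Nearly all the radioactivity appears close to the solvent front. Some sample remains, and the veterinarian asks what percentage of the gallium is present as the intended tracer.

1. Rerun the sample on iTLC-SG in acetate buffer. Why does this matter most?

Paper can spread free gallium into peaks around Rf 0.2 and 0.95, the latter passing for tracer and inflating purity.

2. How is the new strip read?

Expect unlabelled gallium near 0.1 and tracer near 0.9. Purity is the tracer's percentage of all counts after background and decay correction.

3. Which checks belong with it?

Another iTLC-SG strip, in acid-citrate-dextrose, reveals colloid at the origin. Because findings vary among laboratories, verify beforehand that plain eluate stays near the origin in the acetate system.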